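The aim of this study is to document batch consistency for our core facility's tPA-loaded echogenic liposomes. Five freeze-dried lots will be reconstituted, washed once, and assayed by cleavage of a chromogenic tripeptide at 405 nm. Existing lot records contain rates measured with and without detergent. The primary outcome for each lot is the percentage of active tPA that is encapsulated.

Encapsulation will be calculated as 100 times the intact liposomes' rate after excess PAI-1, divided by their rate without inhibitor. This resistant activity represents enclosed enzyme, provided it withstands further PAI-1 and largely disappears when 0.5% Triton is added first. Detergent gain alone can understate loading, because enclosed tPA may already be cleaving the tripeptide.

Since reports conflict, the operator will also compare lysed and intact rates, correcting for Triton's effect on free tPA. If lysis clearly adds activity, we will report 100 × [1 − (intact rate − resistant rate)/corrected lysed rate].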